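Dear student,

Deleting a domain from a mouse transcription factor is meant to reveal what that domain contributes. Yet the shortened protein can accumulate, possibly because it no longer represses its own gene, and the extra copies partly conceal the defect.

Likewise, a light-driven enzyme making the messenger cAMP is meant to show where that messenger acts. Run for weeks in brain organoids, it changes cell fate from either cilia or cytosol, possibly by flooding both. Each experiment changes quantity while asking about something else.

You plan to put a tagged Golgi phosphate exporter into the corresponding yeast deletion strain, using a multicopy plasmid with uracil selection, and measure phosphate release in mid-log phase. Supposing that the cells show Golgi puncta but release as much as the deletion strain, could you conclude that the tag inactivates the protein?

You too would be changing quantity, and an oversupplied component can do things that its normal amount cannot. Your plasmid supplies the excess, as accumulation and prolonged light did above, and the Golgi is the compartment that may be overrun. Whereas the mouse protein is flattered, yours could be wrongly condemned.

Overexpressing this exporter raises phosphate release in yeast as in plants, where it can match deletion despite restored growth. The probable cause is a little protein at the plasma membrane, easily missed beside bright puncta. Integrate one copy under its own promoter, verify expression in two isolates, and compare their efflux with wild type and the deletion. Test the multicopy plasmid separately for gain of function, in wild-type cells against empty vector.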